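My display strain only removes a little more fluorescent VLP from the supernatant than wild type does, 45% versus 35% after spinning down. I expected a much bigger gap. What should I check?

Start with a VLP-only tube taken through the same incubation and spin. Much of that shared 35% could be loss to plastic or pelleted aggregates, hiding a respectable specific effect. I'd check these in order:

- If the VLP-only tube loses signal, use low-binding tubes and PBS with 1% BSA, and preclear the stock at your assay speed. About 4,000 g for 5 minutes is enough for the bacteria.
- If loss needs bacteria, it's natural adhesion. Block them with BSA for 30 minutes and check the pH, because carried-over acid can increase sticking and quench GFP. Enveloped VLPs also carry producer-cell glycoproteins that probably bind lectins on lactobacilli, which BSA won't block. Try both strains with and without 50 mM methyl-α-D-mannopyranoside as a competitor, and see whether wild-type removal falls and the gap widens. Your strain may need a different sugar. Skip this if your binder recognizes mannose or you want total capture.
- Some fluorescence may be uncapturable, such as free label or particles lacking the target. Add fresh display cells to the depleted supernatant. If they remove no more than wild type does, clean up the VLPs by size exclusion and check their target content.
- If that second round does remove more, capacity is limiting. Try threefold steps in cell number at a fixed, lower VLP input.
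- Display may be weak or buried. Stain intact cells for the tag and with soluble target, then adjust induction or lengthen the spacer.

Run triplicates and subtract a bacteria-only supernatant blank, since ten points could be noise. If the gap stays small, measure washed cells by flow. Washing strips weakly attached particles and often reveals specificity that depletion misses.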